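Green cells dot the atrial wall of zebrafish that carry a pacemaker reporter and lack the genes nr2f1a and isl1. They look like surplus pacemaker tissue, although that tissue is absent. Many are epicardial cells, the type that covers the heart, which also switch on the reporter.

In mouse transplantation, recipients considered free of innate lymphoid cells harbour a few immature ones in their lungs. These pass the usual marker tests and get scored as graft offspring, potentially concealing a developmental block. In each case, two populations answer to one description, and the expected one receives credit for both.

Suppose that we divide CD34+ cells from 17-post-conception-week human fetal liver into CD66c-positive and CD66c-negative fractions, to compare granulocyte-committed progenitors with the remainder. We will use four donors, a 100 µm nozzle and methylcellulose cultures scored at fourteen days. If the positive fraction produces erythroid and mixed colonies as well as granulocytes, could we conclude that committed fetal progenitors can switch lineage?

The starting cells are called committed solely because of a label whose meaning was learned elsewhere. When such a label admits other cells, their abilities are attributed to the named population. CD66c stands where the green reporter stood, and any multipotent cells carrying it would contribute colonies under a false identity, much as host cells pad a graft's output. Ordinary differentiation would then be published as lineage switching. Neither tissue position nor a donor tag can separate these cells, so further markers and functional tests must do it.

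The conclusion would not follow. In liver at 16–22 weeks, CD66c resembles CD33 in extending across much of the CD34+ compartment, and positivity alone justifies neither calling cells committed nor depleting them. Before sorting, map it against CD38, CD45RA, CD90 and CD49f in every donor, with fetal fluorescence-minus-one controls. Sort any CD66c-positive cells of stem cell phenotype separately from the CD38-positive progenitors, and test their output as single cells. Whether they engraft would require transplantation.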